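Feeding a maize leaf carbon-13 dioxide is meant to reveal how much of its malate takes part in photosynthesis. One waits for labelling to level off and reads the labelled share. The answer can be much too large, probably because malate with other duties also becomes labelled.

Chemists use surface sulfur to gauge how much thiol they have attached to a thin chitosan coating on gold. At high thiol doses, much of that sulfur sits on the metal instead. Both methods pool the wanted quantity with something that they cannot tell from it.

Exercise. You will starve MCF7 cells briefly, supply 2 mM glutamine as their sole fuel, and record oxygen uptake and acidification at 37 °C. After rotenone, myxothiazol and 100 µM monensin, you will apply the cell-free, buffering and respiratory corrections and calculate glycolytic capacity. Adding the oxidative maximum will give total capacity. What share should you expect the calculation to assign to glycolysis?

Solution. The calculation gives one pathway everything left over, so any unrecognized contribution enlarges that pathway's share. Acid corresponds to total label or sulfur, and nonglycolytic acid to the other malate or the metal-bound thiol. The respiratory correction cannot help, because it is zero once respiration stops.

Analogy suggests a share above zero, but its size has to be learned by measurement. Expect roughly a fifth of total capacity, equivalent to about 15–18% of the glycolytic capacity with glucose. The evidence is limited and the source unidentified. This floor does not show that glutamine supports glycolysis.

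Run glucose, glutamine-only and pyruvate-only wells together, treated identically. Pre-drug readings are no substitute, since glutamine can read zero until the injections. Label the sugar-free values as apparent capacity, express them relative to glucose, and report total capacity with and without them.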